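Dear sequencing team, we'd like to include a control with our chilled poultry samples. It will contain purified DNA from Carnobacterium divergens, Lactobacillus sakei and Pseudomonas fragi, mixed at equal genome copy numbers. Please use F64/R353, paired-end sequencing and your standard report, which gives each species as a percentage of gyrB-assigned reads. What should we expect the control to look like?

Dear colleagues,

Uneven lysis is the usual concern with such a mixture, but purified DNA removes it.

We would look instead at the report, which measures one fraction and lets it represent the total. That works only if every group contributes the same share of itself to that fraction. Biofilm staining shows how it fails: treated films can retain more crystal violet during ethanol extraction, so a real increase goes unseen until the leftover dye is extracted too.

Here the leftover is parE, a paralogue that these primers also amplify. It makes up about 70–95% of Carnobacterium reads, 30% of L. sakei reads and none from Pseudomonas. If the three amplify equally overall, our report would show only about 3–15% Carnobacterium and at least half Pseudomonas. You might blame your pipetting, then accept the same distortion in the poultry.

Please request combined counts for the control and all samples. We'll classify against gyrB and parE references together, sum the two for each species, and divide by the sample's total for both. Although two of your species yield two genes, their counts should not be halved. Species dominated by parE tend to remain slightly low after pooling, by around a tenth. The control should then lie much closer to equal thirds, though we would still treat the percentages as semiquantitative.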